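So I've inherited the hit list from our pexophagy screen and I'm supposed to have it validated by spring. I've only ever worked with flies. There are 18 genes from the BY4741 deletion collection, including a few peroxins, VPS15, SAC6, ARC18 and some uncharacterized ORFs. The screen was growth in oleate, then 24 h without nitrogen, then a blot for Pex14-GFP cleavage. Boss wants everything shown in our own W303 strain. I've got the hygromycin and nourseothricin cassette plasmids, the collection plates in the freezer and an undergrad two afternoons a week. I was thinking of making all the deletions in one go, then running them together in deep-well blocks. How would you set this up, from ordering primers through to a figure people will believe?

I'd build one reporter strain, then make the deletions in batches of six, since sick mutants and failed transformations will derail a single big round. Tag PEX14 with GFP in W303 using hygromycin selection (you'll need a GFP tagging plasmid), and delete with nourseothricin. Get the assay working in wild type, atg1Δ and atg36Δ first. Meanwhile, have the undergrad streak and PCR-check the collection hits.

Order all the primers now, with 45 to 50 bases of flanking homology plus about 20 matching the cassette, and checking primers outside and inside each gene. Look on SGD for overlaps, as an uncharacterized ORF's phenotype may belong to its neighbor. Transform by lithium acetate/PEG, recover for 3 to 4 hours in YPD, and select on 100 µg/ml nourseothricin (300 for hygromycin). Restreak, confirm both junctions and loss of the ORF, and immediately freeze three independent clones that grow on glycerol. If a deletion fails, amplify the collection's kanMX allele with 300 bp flanks and select on G418, or delete in a diploid and dissect.

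Move log-phase cells into oleate medium for about 16 hours, wash, and starve in SD-N at 30°C, sampling 2 OD units at 0, 6 and 24 hours for TCA preps. Oleate needs good aeration, so use flasks unless 24-well blocks with 2 to 3 ml match them in a pilot. Include wild type and atg1Δ in every run.

Expect some indirect hits. Many peroxin mutants can't use oleate or build normal peroxisomes, so check Pex14-GFP levels and puncta before starvation. VPS15 is needed for all autophagy. GFP-Atg8 cleavage will separate general from selective defects.

Make the actin mutants sac6Δ and arc18Δ first, at 25°C. Sick collection strains can pick up suppressors, so yours may be much sicker and might not survive 24 hours of starvation. Spot both versions beside their parents at 25 and 37°C, and suspect suppression if only yours are temperature sensitive, though background also matters. Measure viability at 6 and 24 hours before scaling up. If they die, use an early time point and remove the function acutely, with an auxin-inducible degron or, for Arp2/3, 250 µM CK-666 from 90 minutes before starvation onward.

For the figure, show representative blots with a loading control, and plot free GFP over total GFP for three independent experiments using different clones. Add plasmid rescue for your best hits, which is what will convince people most.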